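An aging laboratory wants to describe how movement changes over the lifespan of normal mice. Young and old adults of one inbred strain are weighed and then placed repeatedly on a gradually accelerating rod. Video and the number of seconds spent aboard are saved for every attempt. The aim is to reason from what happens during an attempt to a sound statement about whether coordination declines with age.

Each attempt begins with stepping. As speed rises, the mouse may fall, or it may grab the rod and be carried full circle. Let S be the time to that first circle, or the entire duration if none occurs. Let A be everything afterward, including renewed stepping, up to the fall or cutoff. Duration is S + A, and because means add:

Age gap in duration = age gap in S + age gap in A.

The same overall gap can therefore come from either term. Duration alone cannot assign it to coordination, and removing mice at their first circle forces the second term to zero, however large it really is.

It follows that each attempt must run to its end, with S, duration and circle count recorded. Obtain A by subtraction, and compare all four by age and sex, with attempts as repeated measures.

Reduced S supports declining coordination. Reduced A with fewer circles suggests poorer holding on, though S counts as preserved only if its confidence interval excludes an important decline. Older mice are often heavier, so examine weight and measure grip before blaming muscle.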